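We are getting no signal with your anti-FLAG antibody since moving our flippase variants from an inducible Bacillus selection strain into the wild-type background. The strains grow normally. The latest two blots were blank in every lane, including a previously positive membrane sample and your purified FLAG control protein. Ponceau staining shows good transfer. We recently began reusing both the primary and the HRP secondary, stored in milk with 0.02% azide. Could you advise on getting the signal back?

The most likely cause is the azide in your secondary antibody, because it inhibits HRP. The blank purified FLAG control, together with good transfer, points to a detection failure, so these blots don't yet tell you anything about expression in the new background.

Please discard the stored secondary and dilute it fresh from a stock that has never had azide added, typically 1:5,000 to 1:10,000 in TBST with 5% milk, for one hour at room temperature. Use fresh primary for this run too, at the dilution that worked before. You can probably rescue your existing membranes by washing three times for 10 minutes in TBST, reblocking and reprobing, with no stripping needed. Rewet dried PVDF in methanol first.

The other possibilities are primary that has deteriorated with reuse in milk, or ECL substrate that has failed. To tell them apart, spot 1 µl each of the old and fresh secondary dilutions onto nitrocellulose, let them dry and add ECL. If only the fresh one glows, the stored secondary is at fault. If neither does, replace the substrate and check the imager, then try a new secondary stock. If both glow, dot the FLAG control onto two strips and compare old and fresh primary, using fresh secondary. Should fresh primary also fail, please send us the lot number and images.

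In future, make up the secondary on the day. The primary can usually be reused a few times if kept at 4 °C in TBST with 3% BSA and 0.02% azide, provided you wash thoroughly before adding the secondary.

If the controls return but the new strains stay blank, check that the construct still gets any inducer it needs, and confirm the tag by sequencing. Normal growth doesn't demonstrate expression, since the native flippase can support it. Load membrane fractions, and warm them in sample buffer at 37 °C for 15 to 30 minutes, as boiling often aggregates flippases.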